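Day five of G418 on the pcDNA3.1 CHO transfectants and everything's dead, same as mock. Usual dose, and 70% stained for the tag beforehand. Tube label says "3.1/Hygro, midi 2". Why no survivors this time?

It's the wrong drug for that plasmid. Going by the label, this is pcDNA3.1/Hygro, which carries hygromycin resistance in place of the neomycin gene in standard pcDNA3.1. The cells expressed the insert, hence the 70% staining, but had no more protection from G418 than the mock.

The fix is to transfect again, split about 1:10 at 48 hours and select in hygromycin B. CHO cells usually need 250 to 500 µg/mL, so a kill curve from 100 to 800 µg/mL is worth starting today, taking the lowest dose that clears untransfected cells in 7 to 10 days. To avoid waiting, parallel dishes can go into 250, 500 and 750 µg/mL, each with its own mock. With subconfluent cells and fresh selective medium every three days, colonies should be ready in about two weeks.

If it has to be G418, the insert needs to go into the neomycin version, checking the (+) or (−) orientation of the cloning sites. If the label itself is in doubt, whole-plasmid sequencing of midi 2 will settle which marker it carries.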